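Dear student,

One measurement cannot separate two things that happen to share its value, and we usually report the one we were looking for. Leaves engineered with an incomplete beet pigment pathway seem, by mass and absorbance, to make betanin. Their main violet product is actually an isomer, probably because a host enzyme attaches sugar at another position. Chromatographic retention exposes the difference.

Likewise, on a brain blot, secreted amyloid precursor protein runs almost with the full-length form, and an antibody recognizing both overstates secretion. An antibody specific to the cut end distinguishes them. Each case needs a second property, chosen where the molecules differ.

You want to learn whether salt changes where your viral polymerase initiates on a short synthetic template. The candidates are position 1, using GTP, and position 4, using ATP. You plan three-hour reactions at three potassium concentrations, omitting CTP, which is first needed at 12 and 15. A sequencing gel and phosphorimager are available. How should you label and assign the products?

Labeling throughout and assigning by size would repeat both mistakes. Upstream RNA should have 11 nucleotides and downstream RNA 8, but omission stops can leak, and downstream RNA reaching the second stop also has 11. That is your isomer. It would swell the upstream share, and an effect of salt on stopping could look like an effect on starting.

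The long band alone therefore gives only the most that upstream initiation could be. Borrow the blotter's solution and detect an end. At each salt concentration, label separate reactions with γ-32P ATP and γ-32P GTP, which mark only 5′ ends. Omit phosphatase, and include inactive enzyme because kinases can transfer these labels. The ATP lane matters most, since its label in the long band reveals read-through, whereas GTP label there cannot exclude a mixture. Use its long-to-short ratio to correct a matched body-labeled reaction before comparing salts.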